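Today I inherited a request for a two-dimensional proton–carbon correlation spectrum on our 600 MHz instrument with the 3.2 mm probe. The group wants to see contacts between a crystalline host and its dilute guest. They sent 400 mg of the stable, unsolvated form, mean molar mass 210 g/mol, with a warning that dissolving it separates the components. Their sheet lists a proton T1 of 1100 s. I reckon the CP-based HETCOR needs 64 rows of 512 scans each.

That makes 32,768 scans. At 1.3 × T1 apiece, I would need about a year and a half. Halving the rows would not rescue it, and cutting scans would lose the guest. Every scan waits for the protons, just as in ordinary CP-MAS, so T1 is what I have to change.

I can't add copper from solution. My instinct says that a dry salt would relax only the surfaces, but hard milling with CuCl2 can bring the bulk T1 down to a second or so, probably helped by spin diffusion. That would make this a 12-hour job. I won't talk myself out of it using T1 ≈ R²/(π²D), with D the spin-diffusion coefficient. I would be guessing the domain radius R, and a fivefold error there becomes twenty-fivefold in the answer.

First I'll take a powder pattern and put half the material aside. For a copper mole fraction of 0.016, a 100 mg portion needs 100 × (134.45/210) × 0.016/0.984, or 1.04 mg, of anhydrous CuCl2. Both go into the ball mill, completely dry, for 30 minutes at 30 Hz.

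Then I'll repeat the pattern. Extra reflections, a halo, or shifts suggesting guest loss mean starting over more gently. The stable form is encouraging, but evidence for this recipe is narrow, and this compound might react with copper.

Next comes saturation recovery at my actual field and spinning rate, since both can affect relaxation. I'll use log-spaced delays over 0.01–30 s and a few out to thousands of seconds to catch any slow fraction. If one remains, I'll mill longer or add copper, then revisit diffraction and linewidths.

Finally, I'll set the delay to 1.3 times the measured T1 and run the HETCOR. Matching patterns won't prove that the guest's local arrangements survived, so I'll ask for an independent check, ideally crystallography on an untreated crystal.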